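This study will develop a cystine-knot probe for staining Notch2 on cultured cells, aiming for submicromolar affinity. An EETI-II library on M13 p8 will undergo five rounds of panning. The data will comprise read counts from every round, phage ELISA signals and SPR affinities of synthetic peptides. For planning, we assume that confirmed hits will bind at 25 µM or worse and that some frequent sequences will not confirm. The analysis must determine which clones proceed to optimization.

Any clone that rises by about round two and becomes dominant will remain eligible despite negative ELISA and SPR results, since such a clone can yield submicromolar Notch2 binders. As this observation comes from one lineage, the best confirmed binder will be matured identically.

Equal inputs of candidate and unmodified scaffold will be panned once, with and without Notch2, and titered unamplified. Advancement will require target-dependent recovery above the scaffold's. If testing is impossible, advancement will be provisional.

Each parent will undergo an NNK scan of all non-cysteine positions. From frequencies before (F0) and after (F1) selection, gains will be scored as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. These scores will guide separate p8 libraries that fully randomize untouched loops or softly randomize the original ones.

About ten selected clones will then move to p3. Those exceeding twice BSA background will be reselected from libraries varying either a secondary loop with residue preferences or the original loops. Several folded synthetic descendants per parent will be ranked by SPR, and the tightest will enter staining tests.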